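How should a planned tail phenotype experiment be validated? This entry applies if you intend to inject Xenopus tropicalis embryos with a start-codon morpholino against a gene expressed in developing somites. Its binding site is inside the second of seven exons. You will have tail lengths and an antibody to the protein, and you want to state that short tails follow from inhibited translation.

The usual first move is a western blot, perhaps backed by an intronless reporter. Neither excludes mis-splicing. A start-codon morpholino within an internal exon can cause skipping in zebrafish, so check whether yours does in frogs.

1. Check the exon boundaries against the genome.
2. At the tail-shortening dose, amplify cDNA from exon 1 to exon 3 and look for a smaller band. Test the adjacent intron for retention too, with an intronic primer if it is long.
3. Start from DNase-treated RNA and include a control with no reverse transcriptase. Accept only bands enriched over control-injected siblings, and sequence them.
4. Compare normal message with a reference transcript, since degradation can leave abnormal bands deceptively weak.
5. Repeat with a non-overlapping morpholino and check splicing of close paralogues. Translation blockers can mis-splice even unrelated genes in Xenopus.

When nothing changes and specificity holds, keep the translational interpretation. When only normal message declines, withhold a mechanism. When an abnormal product accumulates, relabel the oligo as a splice blocker that may inhibit translation too.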